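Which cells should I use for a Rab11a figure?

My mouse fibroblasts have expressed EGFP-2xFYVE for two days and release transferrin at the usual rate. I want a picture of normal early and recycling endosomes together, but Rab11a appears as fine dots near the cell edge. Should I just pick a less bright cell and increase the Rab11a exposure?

Use probe-free cells, fixed and stained for endogenous EEA1 and Rab11a. Expressed 2xFYVE ties up PI3P and, like Vps34 inhibition, can eliminate the central recycling compartment. Transferrin still exits normally, and dimmer cells can also be affected, so neither observation validates your picture.

To check your culture, load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and collect confocal stacks. Compare expressing cells with untransfected neighbours, EGFP alone and the non-binding double C215S probe. If only the controls concentrate Rab11a and transferrin around the centrosome, your probe has dispersed the compartment.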